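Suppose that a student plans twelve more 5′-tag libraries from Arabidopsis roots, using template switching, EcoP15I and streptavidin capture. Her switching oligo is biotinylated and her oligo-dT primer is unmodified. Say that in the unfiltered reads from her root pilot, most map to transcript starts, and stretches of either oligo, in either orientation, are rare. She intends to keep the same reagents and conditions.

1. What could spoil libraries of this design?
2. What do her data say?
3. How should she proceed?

1. An unmodified oligo-dT primer is ordinarily expected to generate byproducts bearing its own sequence. That is the reason for putting 5′ biotin-TEG on it as well as on the switching oligo when designing such libraries without pilot data.

2. Primer sequence is rare in her reads. Those reads are unfiltered and both orientations are accounted for, so the byproducts are not taking a meaningful share of her sequencing.

3. She should keep her unmodified primer and make the twelve libraries exactly as she planned.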